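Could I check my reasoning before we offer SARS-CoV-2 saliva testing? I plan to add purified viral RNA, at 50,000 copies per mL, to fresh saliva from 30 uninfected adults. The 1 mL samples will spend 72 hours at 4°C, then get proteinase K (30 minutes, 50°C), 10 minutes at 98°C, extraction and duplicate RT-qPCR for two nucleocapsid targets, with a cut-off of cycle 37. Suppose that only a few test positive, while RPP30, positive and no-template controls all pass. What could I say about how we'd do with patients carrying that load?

What catches my eye is that the spike is purified RNA, going into untreated saliva. Saliva is rich in RNases, and naked RNA can be largely destroyed within minutes. Refrigeration only slows that, and your proteinase K and heat arrive 72 hours too late. So a few positives out of 30 is about what I'd expect.

Would the same happen to a patient's sample? Much of their viral RNA is inside virions or cells, shielded by membranes and protein, and it generally stays detectable for several days at 4°C. Your spike lacks the very protection that decides survival, so the experiment should make storage look far worse than it is.

Could the load simply be too low? If you extract 200 µL, elute in 50 µL and use 5 µL per reaction, that's roughly 1,000 copies before losses. I'd expect a Ct somewhere around 30, comfortably inside your cut-off, so that isn't a likely explanation.

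The passing controls fit with degradation too. The positive control never sat in saliva, and RPP30 comes from human cellular material, often including genomic DNA. It argues against failed extraction or gross inhibition, but can't tell you whether free RNA survived.

So you could say very little about patients at that load. The result wouldn't show that you'd miss them, and you still wouldn't have shown that you'd detect them.

I'd repeat it with inactivated, intact virus reference material, or quantified positive patient specimens diluted into negative saliva, at 50,000 copies per mL and a few lower levels. Test matched aliquots immediately and after 72 hours, comparing detection rates and Ct values. Adding purified RNA to a separate aliquot after it's in the extraction lysis buffer would check recovery. If the protected material holds up, confirm with paired patient saliva and swabs before offering the test.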